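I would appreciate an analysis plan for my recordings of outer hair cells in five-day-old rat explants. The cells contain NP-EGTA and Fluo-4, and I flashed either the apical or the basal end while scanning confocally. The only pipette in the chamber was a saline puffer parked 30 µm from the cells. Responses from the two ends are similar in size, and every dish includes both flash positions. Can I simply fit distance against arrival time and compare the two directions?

Yes, go ahead with that fit. Directional comparisons become misleading when a whole-cell pipette stays connected to the cytoplasm, washing out native buffers and feeding in fresh cage that probably acts as a Ca²⁺ sink. Your puffer sits out in the bath and has no access to the cell interior, so that concern does not apply.

For every pixel, average the preflash frames to obtain F₀ and calculate (F − F₀)/F₀. Plot the result against axial position and time. At each position, define arrival as the moment the signal reaches half its local peak. Regress distance from the flash on that time, and use the slope as the cell's speed. Then compare the two directions within each dish, since loading can vary between dishes.

Make the ordinary checks as you go. A plateau that lasts longer in bigger responses suggests saturated dye and calls for a weaker flash. A delayed spatial peak away from the flash site suggests release from stores. Report both speeds with their uncertainty, noting that cage and dye contribute some buffering.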